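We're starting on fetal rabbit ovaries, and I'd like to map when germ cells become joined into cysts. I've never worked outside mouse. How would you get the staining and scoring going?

I'd start with DDX4 and a membrane marker on thick sections, and validate a bridge marker before committing to the series. Clustered germ cells aren't necessarily joined, so you need to score connections separately. Rabbit development runs later than mouse, with meiosis beginning around birth, so try days 16, 18, 21, 24 and 28 after mating, plus a newborn sample. Aim for three litters per age eventually, and sex the youngest by SRY PCR.

Fix in 4% paraformaldehyde at 4°C for two to four hours, or overnight for larger ovaries, then cryoprotect in 30% sucrose and cut at 40 to 60 µm. Block in 5% donkey serum with 0.3% Triton, and incubate primaries for one or two nights, starting around 1:200. Try DDX4, RacGAP (RACGAP1), TEX14 and E-cadherin or phalloidin, with DAPI if channels allow. OCT4 helps if early germ cells stain weakly for DDX4.

The main trap is that many familiar antibodies are raised in rabbit, so anti-rabbit secondaries will detect the tissue's own IgG. Choose other hosts or directly conjugate the primaries. Pilot on newborn rabbit ovary, with fetal mouse ovary and a secondary-only control alongside. Adult rabbit testis is a handy positive control for bridges. If the bridge markers fail, try citrate retrieval, then MKLP1. Both MKLP1 and RacGAP also label ordinary midbodies and remnants, so confirm in 3D that each ring joins two germ cells.

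Collect stacks at 60x with 0.3 to 0.5 µm steps, sampling systematically across the cortex. Score blind for the fraction of germ cells with a bridge, bridges per germ cell and cells per connected group. In mouse ovaries, TEX14 accumulates after bridges form, so relying on it could date joining too late. Rabbit may differ, so count RacGAP rings and check what fraction carry TEX14 at each age. Flag groups touching a section surface as incomplete, and use cleared whole mounts if you need full cyst sizes. Treat the litter as your replicate, then add ages around the first rise.

Fix a few opposite ovaries in glutaraldehyde from the outset. Electron microscopy can then check whether your earliest negative stage really lacks bridges, and it is your fallback if no antibody works.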